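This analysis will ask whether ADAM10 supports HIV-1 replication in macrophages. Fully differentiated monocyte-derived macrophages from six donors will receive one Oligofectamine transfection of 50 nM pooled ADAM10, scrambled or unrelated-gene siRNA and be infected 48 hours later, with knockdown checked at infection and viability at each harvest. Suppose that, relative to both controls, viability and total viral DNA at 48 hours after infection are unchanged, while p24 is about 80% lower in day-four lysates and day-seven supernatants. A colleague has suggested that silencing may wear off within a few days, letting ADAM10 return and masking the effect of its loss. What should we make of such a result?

We will read this result as evidence that ADAM10 supports HIV-1 replication in macrophages, most likely at a step after reverse transcription and at or before viral protein accumulation. Fading of the knockdown would not overturn that conclusion.

Silencing is lost quickly in proliferating cultures largely because each division dilutes the siRNA. Fully differentiated macrophages barely divide, and knockdown commonly lasts a week or more, roughly the span of our harvests at six and nine days after transfection. More decisively, returning ADAM10 would restore virus production and shrink the difference from controls. That could complicate a negative result, but it cannot create an 80% reduction. The effect is also as large on day seven as on day four, so there is no sign of escape. At worst, we would somewhat underestimate the dependence, and a second transfection is unnecessary.

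The other measurements narrow the explanation. Agreement between the scrambled and unrelated-gene controls argues against a general effect of delivering siRNA or engaging the silencing machinery, and unchanged viability excludes cell loss as the cause. Unchanged total viral DNA at 48 hours indicates that entry and reverse transcription proceed about normally. Because p24 falls within the cells as well as in the medium, a defect confined to particle release is unlikely, since that would tend to leave Gag in the lysates. The remaining candidates are nuclear import, integration and viral gene expression, which total DNA cannot distinguish.

We will report knockdown and p24 ratios for each donor, with a paired analysis of log-transformed values across the six donors. Follow-up will confirm the phenotype with individual siRNAs from the pool and measure 2-LTR circles, integrated provirus and viral transcripts to identify the step that needs ADAM10.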